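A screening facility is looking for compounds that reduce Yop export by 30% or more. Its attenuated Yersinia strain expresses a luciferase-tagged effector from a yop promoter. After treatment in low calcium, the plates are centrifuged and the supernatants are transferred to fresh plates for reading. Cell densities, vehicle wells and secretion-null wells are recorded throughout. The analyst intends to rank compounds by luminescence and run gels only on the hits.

Light here comes from effector that has left the cells. Modest inhibitors can vanish when light reports promoter activity, because feedback on transcription apparently requires a strong secretion block. Reading supernatant removes that dependence.

Within the linear range, density-adjusted luminescence is L = L_null + kS, where S is secreted effector and k is a constant. Subtracting background and dividing by vehicle cancels k, so inhibition is 1 − (L_compound − L_null)/(L_vehicle − L_null). A 30% secretion loss therefore reads as 30%. Rank as intended, then check the hits for toxicity and luciferase inhibition and run their gels.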